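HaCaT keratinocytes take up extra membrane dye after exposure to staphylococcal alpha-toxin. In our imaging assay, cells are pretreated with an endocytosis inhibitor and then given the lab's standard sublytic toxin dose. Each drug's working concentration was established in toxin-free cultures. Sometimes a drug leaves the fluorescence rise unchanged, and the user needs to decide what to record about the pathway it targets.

1. For now, record only that uptake was not reduced at this dose. A sublytic dose may become damaging with inhibitor present, masking a block.
2. Score the percentage of propidium iodide-positive cells during imaging in combined, single-treatment and vehicle wells. Evidence from other cells is sparse and cannot replace this check.
3. Repeat all four conditions down a toxin dilution series, because gentler exposure may uncover inhibition.
4. Draw conclusions only where stimulation persists, staining remains below roughly 5%, and the drug causes no extra permeabilization. Elsewhere, weak stimulation or injury could explain the failure.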